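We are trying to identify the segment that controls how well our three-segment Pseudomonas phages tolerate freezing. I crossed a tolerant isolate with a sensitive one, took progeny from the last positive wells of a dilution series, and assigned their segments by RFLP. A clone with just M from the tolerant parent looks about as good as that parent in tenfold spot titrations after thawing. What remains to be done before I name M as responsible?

Sequence every segment of the stock you froze, alongside both parents, and inspect the traces for two alleles at successive distinguishing sites. Endpoint wells can receive several particles, and RFLP can miss a sizable minority. With tenfold spots, a stock that is only one-fifth tolerant can resemble the tolerant parent.

Then plaque-purify it afresh, and genotype and freeze several subclones. Differing results suggest that it was mixed.

Use full plaque counts to calculate the tolerant share needed, f = (observed − low)/(high − low). Take the parents' linear surviving fractions as low and high, and your clone's lower confidence bound as observed. Measure each segment's detection limit with known parental blends, and reject the mixture explanation only if f is clearly larger and the traces are clean.

Finally, list any mutations. Subclones share these, so test the reciprocal reassortant and separate crosses too, watching for variants inherited from the parental stocks. Name M when tolerance follows it throughout verified clones. Before that, call it implicated, pending exclusion of mixture and mutation.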